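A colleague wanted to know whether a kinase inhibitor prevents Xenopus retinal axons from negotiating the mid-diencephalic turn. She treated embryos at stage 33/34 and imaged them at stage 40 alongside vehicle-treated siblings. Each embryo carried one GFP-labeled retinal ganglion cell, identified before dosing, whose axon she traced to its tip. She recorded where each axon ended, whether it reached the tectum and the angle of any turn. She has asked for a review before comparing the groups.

Her scores suit the experiment, and she should go ahead. Arrival and angle become misleading when a whole tract is labeled together. In that case, axons that reach the tectum can earn the brain a normal score even though many others stopped at the turn, and comparing widths beyond and at the turn helps expose the loss. Here each embryo contributes one axon, chosen before treatment and followed to its end. If it stops, it is recorded as failing to arrive, and no labeled neighbor can conceal that. A width ratio would say nothing useful about a single fiber.

The ordinary analysis proceeds as follows.

1. Code the images and confirm the tracings without knowing the treatment. Apply the same anatomical definitions of the turn and tectal border throughout.
2. Account for every embryo enrolled, reporting any deaths or damaged specimens by group. Keep short axons in the data.
3. Confirm that most control axons have reached the tectum, so that the time point provides a fair comparison.
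4. Classify each tip as before the turn, at the turn, beyond it on the normal route, in the tectum or off course.
5. Divide the number of axons reaching the tectum by the total scored in each group. Compare these proportions with an analysis that accounts for clutch, such as logistic regression, and report a confidence interval.
6. Compare angles among axons that extended far enough to have one, stating how many that was.
7. Interpret any drop in arrival using the tip positions. Endings concentrated at the turn suggest failure there, whereas endings spread along the route suggest slower growth, which later imaging can test.

She already has the measurements for the main comparison, and no additional score is needed.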